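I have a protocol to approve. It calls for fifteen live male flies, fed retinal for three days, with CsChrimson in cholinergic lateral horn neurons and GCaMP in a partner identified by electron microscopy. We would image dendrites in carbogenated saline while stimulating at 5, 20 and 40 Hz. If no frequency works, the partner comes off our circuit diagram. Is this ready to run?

I keep returning to the last step. It treats no output as no input, in a system where everything else is still switched on. Wherever a push and a restraint meet at the same point, the reading can sit at baseline although the push is real.

Here the push comes from the lateral horn cells, and the restraint would be whatever inhibition the brain supplies during recording. Three frequencies feel like three independent chances, but all three face that same restraint. The error would run in one direction, and we'd erase a true partner.

So the protocol needs another branch, since inhibition can wholly mask an anatomical connection in vivo. For silent flies I'll add 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, followed by identical stimulation and dendritic imaging in the drugs. I'll include a round at 300 µM picrotoxin as well. That will stir up spontaneous activity, so I need fifteen driverless males treated the same way, and I'll score only events tied to light onset. If the partner still shows nothing, I'll mark it as unresolved.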